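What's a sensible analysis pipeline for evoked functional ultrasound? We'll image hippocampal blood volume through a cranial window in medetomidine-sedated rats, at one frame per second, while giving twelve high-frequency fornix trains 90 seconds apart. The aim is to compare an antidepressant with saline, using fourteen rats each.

Best answer: You're repeatedly driving an excitable circuit, so the opening stimulus may set the conditions for the rest. If it does so in only some animals, your means will depend on where those animals happen to fall.

With BOLD, about half of such sessions begin with a long-lasting hippocampal response, probably reflecting afterdischarges, and end with larger responses. I'd suspect the same with ultrasound, in which case a surplus among your controls would resemble suppression by the drug.

So sort sessions by their first response before averaging. Skip filters that erase sustained elevations, normalize to the initial baseline, and measure recovery time on coded files. Split only if you see two clusters. Find where amplitudes level off at your spacing, average those late trains per rat, and test drug against saline within each class. Give the counts and the unsplit result too, because the drug might change class membership.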